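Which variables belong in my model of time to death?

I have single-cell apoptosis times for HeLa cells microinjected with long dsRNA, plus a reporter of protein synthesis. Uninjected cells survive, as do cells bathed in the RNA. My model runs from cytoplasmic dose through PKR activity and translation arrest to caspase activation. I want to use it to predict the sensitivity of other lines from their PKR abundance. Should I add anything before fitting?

You need a second input, endosomal signalling through TRIF, whose effect depends on cFLIP. In HeLa, that input contributes even when RNA is injected. It looks harmless in your bath control because cFLIP holds caspase 8 in check until PKR cuts off cFLIP synthesis. Surviving uninjected cells only argue against leakage.

A PKR-only model could fit beautifully while absorbing TRIF's contribution into the PKR rate constant. It would then mispredict lines with little TLR3 or abundant cFLIP.

Constrain the branches with injection time courses spanning 3 to 24 hours in parental, PKR-deleted, TRIF-deleted and doubly deleted cells. Check acidification dependence using separate six-hour pretreatments with 20 µM chloroquine and 20 mM ammonium chloride.

To estimate the interaction, treat PKR-null cells carrying gyrase B–PKR with 10 nM coumermycin, 5 µg/ml external poly I:C, or both. For surviving fractions S, S(both) < S(coumermycin) × S(poly I:C) argues against independent death rates.

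The mechanism rests on HeLa evidence, so measure TLR3 and cFLIP and test your predictions in each new line.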